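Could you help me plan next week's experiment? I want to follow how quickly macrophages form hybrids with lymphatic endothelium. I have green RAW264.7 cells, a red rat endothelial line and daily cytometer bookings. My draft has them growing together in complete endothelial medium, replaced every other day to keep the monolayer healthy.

Use serum only to get the cells attached. Serum-rich cultures yield very few hybrids, and your regularly refreshed medium would probably suppress them too, although that is untested and deserves a side-by-side pilot.

Plate macrophages and endothelial cells at 1:2.5 in DMEM with 5% FBS overnight. Rinse three times with calcium- and magnesium-free DPBS, then give them low-glucose DMEM plus 1% low-endotoxin, fatty-acid-free BSA, omitting serum and growth factors. Harvest parallel wells daily for five days. Expect roughly a third of red cells to become double-positive, and use microscopy to distinguish fusion from engulfment.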